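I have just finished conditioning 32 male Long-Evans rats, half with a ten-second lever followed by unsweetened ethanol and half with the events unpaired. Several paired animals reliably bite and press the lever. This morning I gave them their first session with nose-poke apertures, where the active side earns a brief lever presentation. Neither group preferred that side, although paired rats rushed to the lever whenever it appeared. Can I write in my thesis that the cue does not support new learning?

Not yet. Continue tomorrow, without ethanol, until you have about four daily tests. Ethanol-cue reinforcement can escape the first test and appear in just some later ones, possibly only in your lever-biting sign-trackers. Analyze group, aperture and session jointly, planning a corrected comparison of sign-trackers with other paired rats. Rushing the lever shows only attraction. Don't assume aperture exploration explains today, since that is unproven, or that brief habituation would have fixed it. Verify the timing yourself: one laboratory reports this delay, whereas food cues elsewhere commonly work immediately with no habituation described.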